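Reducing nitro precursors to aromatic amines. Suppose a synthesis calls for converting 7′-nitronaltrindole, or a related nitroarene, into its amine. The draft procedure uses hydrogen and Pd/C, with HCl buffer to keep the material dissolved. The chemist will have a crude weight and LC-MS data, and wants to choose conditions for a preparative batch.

The detail that matters is the HCl. Under these conditions, 7′-nitronaltrindole gives a monochlorinated byproduct alongside its amine. The mechanism and the extent of the problem among other nitroarenes remain unsettled.

1. For 7′-nitronaltrindole, omit HCl and use Raney nickel with hydrazine, which gives clean amine without a column. Per 690 mg in 30 mL of ethanol, add 2 teaspoons of wet catalyst portionwise, then 561 μL of hydrazine (7.7 equivalents) dropwise.
2. Stir under vented nitrogen for 1 hour at room temperature, then filter. Use a hood and keep the cake wet, since hydrazine is toxic and the nickel is pyrophoric.
3. For another nitroarene, first complete two small Pd/C reductions, in HCl and in acetic acid. Use the free base, since a hydrochloride would put chloride into both.
4. Search each crude by positive-ion LC-MS. A separate peak with a 3:1 pair 34 and 36 units above the amine signals chlorination.
5. If both contain it, trace stray chloride or a chlorinated precursor. If neither does, proceed and recheck at scale. If only the HCl crude does, drop HCl.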